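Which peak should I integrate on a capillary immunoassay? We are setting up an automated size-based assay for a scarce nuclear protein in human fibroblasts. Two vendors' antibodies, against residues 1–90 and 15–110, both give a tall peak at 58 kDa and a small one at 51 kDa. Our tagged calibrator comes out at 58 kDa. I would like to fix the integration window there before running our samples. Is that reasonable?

Leave both windows open for now. Your instrument still separates SDS-coated proteins by mobility and detects them with antibodies, so it inherits the ambiguities of a membrane blot. Your immunogens share residues 15–90, and both reagents could be binding one plentiful, unrelated protein. Meanwhile, the calibrator's tag may retard it beyond what the added mass explains. The small peak could therefore be your analyte.

The most informative run compares control fibroblasts with a knockdown whose effectiveness you have checked, for example by RT-qPCR. Load equal total protein within the linear range, and integrate each peak separately. Do this with both existing antibodies and a third against the C-terminal region. Also include lysates from untagged, tagged and empty-vector transfections, detected with an antibody to the protein. Take your reference position from the untagged product on this instrument, since capillary and slab-gel sizes can differ.

Fix the window around whichever peak shrinks on knockdown, is recognised at both ends and matches the untagged product. If neither qualifies, leave both unassigned.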